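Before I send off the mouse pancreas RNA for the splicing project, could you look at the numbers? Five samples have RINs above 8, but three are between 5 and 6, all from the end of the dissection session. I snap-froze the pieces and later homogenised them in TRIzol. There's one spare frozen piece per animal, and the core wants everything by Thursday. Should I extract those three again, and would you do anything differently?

Yes, re-extract those three, but send the five good ones as they are. RINs of 5 to 6 can cause 3' bias that masquerades as splicing differences, especially in poly(A) libraries.

Since all three came late in the session, the likeliest cause is a delay before freezing, in which case the spares may be degraded too. The other possibility is thawing before the TRIzol penetrated, which a careful extraction will fix.

1. Practise on unneeded frozen pancreas if you have any, then do the spares by Tuesday to leave time for QC.
2. Keep the tissue on dry ice and break off about 20 mg without letting it thaw, saving any remainder. Don't soak it in ordinary RNAlater.
3. Grind it under liquid nitrogen, or drop it frozen into 2 mL of cold TRIzol with the homogeniser ready, and blend immediately. Do one sample at a time. The generous volume helps overwhelm pancreatic RNase.
4. Spin out debris at 12,000 g for 10 minutes at 4 °C, add 0.2 mL of chloroform per mL of TRIzol, and stay well clear of the interphase. Finish as you did for the other five, including any DNase step.
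5. Check the RINs, and freeze separate aliquots for QC and shipping. Leaving a little at 37 °C for an hour before rerunning it will reveal RNase carryover, which calls for another TRIzol cleanup.

If they reach about 7 or better, send them. If they're still at 5 to 6, the damage probably happened before freezing. I'd then send the better prep from each animal, ask for rRNA depletion on all eight, and analyse with and without those three. Check their group assignments now, because if they're all from one group, degradation is confounded with your comparison and replacement animals are worth missing Thursday for.

At future dissections, alternate the groups, kill one mouse at a time, and take the pancreas first, freezing it within a minute or two.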